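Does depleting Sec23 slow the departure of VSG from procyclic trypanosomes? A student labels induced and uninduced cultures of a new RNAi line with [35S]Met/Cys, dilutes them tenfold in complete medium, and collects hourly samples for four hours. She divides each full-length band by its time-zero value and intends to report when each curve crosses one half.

First-order loss gives F(t) = exp(−kt), which crosses one half at ln(2)/k. However, some such lines keep incorporating label for up to 30 minutes after dilution. An extra fraction a makes the later curve approximately (1 + a)exp(−kt), moving the crossing to ln[2(1 + a)]/k. If a is 0.2, that is about a quarter too late.

She therefore needs a to be zero. Unless a pilot shows that full-length plus released VSG stays flat through the first half hour, she should repeat both chases with cycloheximide already in the diluting medium, at the lowest dose that stops incorporation.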